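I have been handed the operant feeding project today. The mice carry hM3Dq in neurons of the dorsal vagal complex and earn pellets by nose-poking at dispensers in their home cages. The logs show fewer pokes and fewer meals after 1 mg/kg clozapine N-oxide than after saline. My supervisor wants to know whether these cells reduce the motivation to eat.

A quick write-up could mistake cold, sluggish mice for uninterested ones. This dose can drive brainstem neurons hard enough to cause torpor-like suppression, which pellet logs cannot distinguish from lost appetite.

I need the dispensers inside calorimetry cages. I will compare saline with 0.03, 0.1, 0.3 and 1 mg/kg, following hourly energy expenditure and taking body temperature at 0, 2 and 24 hours. My circuit's threshold is unknown. I will judge motivation at the lowest effective dose that preserves both measures, or report the effects together if none does.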